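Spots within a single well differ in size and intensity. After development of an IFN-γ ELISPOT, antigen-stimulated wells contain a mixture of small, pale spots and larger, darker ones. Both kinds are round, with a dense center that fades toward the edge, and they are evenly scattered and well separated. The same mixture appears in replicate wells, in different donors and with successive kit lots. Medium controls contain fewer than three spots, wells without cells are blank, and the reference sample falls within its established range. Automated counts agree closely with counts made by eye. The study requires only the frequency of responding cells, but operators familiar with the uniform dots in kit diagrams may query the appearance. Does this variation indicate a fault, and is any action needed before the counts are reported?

No, this is normal, and you can report the counts as they stand. Individual cells secrete different amounts of IFN-γ and start at different times, so their spots vary in size and intensity. A round spot with a dense center and fading edge is typical of a secreting cell, and kit diagrams are simply idealized.

Your clean controls, in-range reference sample and agreement between automated and manual counts all support a sound assay. Each spot counts as one responding cell regardless of size, so keep the established reader settings. Tightening them to exclude pale spots would underestimate the frequency.

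An annotated image of a typical well in the SOP will help operators who query the appearance.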